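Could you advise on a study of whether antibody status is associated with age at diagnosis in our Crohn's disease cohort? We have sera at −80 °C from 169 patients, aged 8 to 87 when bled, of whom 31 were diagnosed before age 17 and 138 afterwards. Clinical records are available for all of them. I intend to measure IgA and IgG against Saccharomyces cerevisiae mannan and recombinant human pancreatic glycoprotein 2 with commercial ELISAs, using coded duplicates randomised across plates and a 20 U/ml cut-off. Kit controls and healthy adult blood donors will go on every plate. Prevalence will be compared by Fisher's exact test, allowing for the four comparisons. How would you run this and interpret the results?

If this study gave a misleading answer despite perfect plates, the likeliest cause would be who ended up in each group. Patients diagnosed young may differ in disease duration, ileal involvement and previous surgery, all of which can relate to these antibodies. Explaining away a large association would require both a marked imbalance and a strong effect on positivity. These antibodies, especially anti-Saccharomyces, are fairly stable over time, so duration is probably a modest influence. Location matters more, but your records let you examine it.

Adult donors also cannot reveal whether the cut-off suits children, whose total IgA is lower. However, your youngest patient was eight when bled, well beyond the greatest immaturity, and some of the early-onset group may have been sampled as adults. Any bias should be small and would tend to reduce childhood IgA positivity.

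I would run it as planned, fixing the cut-off beforehand and using Fisher's test at 0.0125, or Holm's correction. Report each prevalence and the difference with its confidence interval. Support this with a small logistic model including location and duration, and check the continuous antibody levels. Do not enter age at diagnosis, age at sampling and duration together, since any two determine the third.

A significant difference would support an association with diagnosis before 17, without showing that the antibodies preceded or caused earlier disease. With 31 early-onset patients, you can reliably detect only gaps of roughly 30 percentage points, so a null result would leave moderate associations open.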